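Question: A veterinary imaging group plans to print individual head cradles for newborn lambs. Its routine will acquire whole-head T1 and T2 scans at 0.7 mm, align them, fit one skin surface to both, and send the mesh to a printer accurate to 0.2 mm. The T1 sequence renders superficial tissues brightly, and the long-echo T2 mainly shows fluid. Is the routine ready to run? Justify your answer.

Model answer: Both channels contribute to locating a surface, although only one is suited to showing it. Software does not necessarily disregard an unhelpful channel. It may treat an ambiguous transition as evidence, and move a boundary that was otherwise well placed.

In these lambs, skin should stand out from air on T1, but may scarcely do so on a fluid-weighted T2. The joint surface could acquire dents or bumps, which the printer would faithfully turn into a badly fitting cradle. Whether this happens with this species and software is unknown, but there is a relevant precedent.

In human newborns, giving FSL Betsurf a T2 image as well as T1 can nearly double average outer scalp error, probably because T2 has poorer scalp contrast. Automatic T1 thresholding avoids that penalty and has much smaller worst errors than even T1-only Betsurf.

The routine therefore needs a check before printing begins. The group should trace about a dozen heads, with another person repeating two, and compare the joint fit, a T1-only fit and a thresholded T1 mask filled in all three planes. For each lamb they should calculate mean, 95th-percentile and maximum boundary distances in both directions. Among methods with similar means, they should print from the one with the smallest tail errors, retaining T2 only if it measurably improves the surface.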